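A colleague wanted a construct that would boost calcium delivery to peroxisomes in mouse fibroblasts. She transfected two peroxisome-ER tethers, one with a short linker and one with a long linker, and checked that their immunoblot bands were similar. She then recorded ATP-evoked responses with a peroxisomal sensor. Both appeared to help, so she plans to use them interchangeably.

That decision is premature, because native contacts can conceal a weak tether. Test both constructs and a non-bridging control with the native tether ACBD5 intact and depleted, and ask whether depletion changes the difference between them. Two tethers that help normal cells may rescue uptake unequally.

Similar bands also say nothing about location. A linker can alter both delivery to peroxisomes and their clustering near the nucleus. Compare cells with similar peroxisomal tether signal and similar peroxisome distances from the nucleus. Evidence is limited to HeLa cells, so pilot this in fibroblasts.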